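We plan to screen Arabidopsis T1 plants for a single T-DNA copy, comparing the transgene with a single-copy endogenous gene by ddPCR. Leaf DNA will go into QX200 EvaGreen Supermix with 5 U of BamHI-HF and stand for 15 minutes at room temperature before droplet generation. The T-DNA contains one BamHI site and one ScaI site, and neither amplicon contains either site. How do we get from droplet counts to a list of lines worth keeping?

A droplet scores as one positive whether its DNA fragment carries one target or several joined together. The calculation follows from that.

1. Fragments enter droplets at random. If a fraction p of droplets is positive, the mean number of target-bearing fragments per droplet is λ = −ln(1 − p).

2. The reference occurs twice per diploid genome. At equal DNA input, apparent transgene copy number is therefore 2 × λ(transgene)/λ(reference). A hemizygous single-copy plant gives 1.

3. T-DNA often integrates in tandem. Three copies on one unbroken fragment also give 1. The formula counts copies only when they are separated before droplets form.

4. The planned setup will not reliably separate them. At about 5 U, BamHI-HF leaves genomic DNA largely intact after 15 minutes at room temperature in this supermix. Multicopy lines could thus pass the screen. ScaI-HF cuts under the same conditions, and its site here would separate head-to-tail copies without damaging the amplicons. Check on the map that it would also separate inverted copies, and test separately for any arrangement it would leave joined.

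5. Since a result of 1 cannot distinguish a single copy from an uncut array, cutting needs independent evidence. Neither a vendor's recommendation nor a digest in restriction buffer supplies it. Incubate about 140 ng of leaf DNA with 5.5 U of ScaI-HF in 22 µL of 1× supermix for 15 minutes at room temperature.

6. Run this on agarose between uncut DNA and DNA digested in the enzyme's own buffer. A smear like the digested control shows cutting. A high band like the uncut control calls for another enzyme and another gel.

7. Confirm the changed reaction in ddPCR using blanks and a fresh standard.

Replace BamHI-HF with ScaI-HF, and once it passes these checks, shortlist the lines whose copy number is close to 1.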